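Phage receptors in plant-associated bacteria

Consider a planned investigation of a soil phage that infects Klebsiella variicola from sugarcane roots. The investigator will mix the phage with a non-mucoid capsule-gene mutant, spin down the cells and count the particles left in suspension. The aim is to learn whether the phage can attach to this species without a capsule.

Compare at least two different capsule mutants at 10 and 60 minutes, and examine the polysaccharide of any that bind. A non-mucoid colony is weak evidence of a bare cell. In Klebsiella pneumoniae K7, a rough ΔwcaJ mutant retains large polymer and captures most of phage GH-K3 within an hour, whereas another rough mutant captures very little. Findings vary among laboratories even for that species, so in K. variicola this procedure is a starting point for checking whether the same thing happens.

Begin with 2 × 10⁹ CFU/ml and 2 × 10⁷ PFU/ml at 37°C. Express the loss of free phage relative to a cell-free mixture, and sample the parent within its latent period. For the gel, extract 10⁹ CFU with hot water-phenol and clear away protein, nucleic acid and lipopolysaccharide. Separate mutant and parent extracts by 12% SDS-PAGE, then stain with alcian blue.

A large band leaves the receptor question open, since the dye is not specific for capsule. Where one appears, try a capsule-specific depolymerase on the cells, then repeat both gel and adsorption assay.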